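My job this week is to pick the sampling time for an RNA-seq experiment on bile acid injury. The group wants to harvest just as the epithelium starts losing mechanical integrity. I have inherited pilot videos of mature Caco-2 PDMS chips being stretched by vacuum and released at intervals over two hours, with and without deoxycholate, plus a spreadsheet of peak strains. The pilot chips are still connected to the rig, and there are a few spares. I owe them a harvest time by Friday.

In videos like these, PDMS sets how far the chip stretches, while the tissue can strongly affect how quickly it comes back. Soft epithelium apparently adds damping with hardly any stiffness, enough to lengthen recovery by something like half. Peak strain could therefore stay flat throughout the injury and lead me to harvest far too late. I need the retardation time, τ_c.

First, I'll step through several pressures and check that steady strain rises linearly, as the standard linear solid model requires. The pump controls load, which is why I am after retardation. Measuring relaxation would require fixed strain.

Second, I'll screen the clips for a steady hold near 10% stretch, an abrupt release and at least five seconds of recovery at ten or more frames per second. The membrane moves vertically, so I must watch focus. If the clips fail, I'll refilm using spares.

Third, I'll convert landmark spacing to strain, drop any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and look for patterns in the residuals.

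Fourth, I'll check that untreated chips keep a constant τ_c across both hours.

Fifth comes the reference everything depends on. I'll trypsinize the pilot chips for about an hour, confirm that they are bare and record more releases. Nobody can change the tubing beforehand, since its lag belongs in the baseline.

Sixth, I'll plot each chip's τ_c minus its baseline against exposure time. My candidate harvest is the earliest sustained drop relative to controls that exceeds scatter among releases and chips. This describes the whole assembly, so I won't quote a tissue modulus.

Reports from different labs are mixed, so I'll image junctions in a spare at that time before committing. If healthy and bare chips recoil alike, I'll look into maturity and slow venting, and tell the group that these videos cannot yet settle the timing.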